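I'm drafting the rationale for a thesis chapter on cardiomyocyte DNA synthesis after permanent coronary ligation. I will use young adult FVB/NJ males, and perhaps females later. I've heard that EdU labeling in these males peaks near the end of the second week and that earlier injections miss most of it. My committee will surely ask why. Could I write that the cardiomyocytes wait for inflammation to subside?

I can't state that as the cause, because the biological reason for the late peak is unknown. My counts won't test it either, as they will show when and where DNA is made without revealing what prompts it.

I can be firm about the pattern. Labeling peaks around days 12–15, drops to roughly half by days 16–19, and is almost gone at a month. The first week offers about a tenth of the peak or less. I can also explain why early injections miss it: each dose labels only DNA made soon afterward. Those facts justify the schedule without a mechanism.

The methods then need these steps:

1. I'll ligate the LAD permanently at eight weeks of age and call that day 0.
2. I'll inject 200 µg EdU intraperitoneally once a day on days 12–15 and harvest on day 17.
3. I'll detect EdU alongside a Tnnt2 intronic RNAscope probe, so that interstitial nuclei stay out of my cardiomyocyte counts.
4. I'll score the zones separately, anticipating around 0.5% labeling at the border and 2% in the infarct. That calls for thousands of nuclei.
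5. I'll describe the result as DNA synthesis at the peak. It doesn't demonstrate division, and a cumulative figure would need labeling from early on to about one month.

If I add females, I'll first give identical courses on days 4–7 and 12–15 to separate groups of at least three injured animals, harvest each two days after its final dose, and score blind. Much higher late labeling would justify the same schedule. Equal or higher early labeling, with more than a few positives per heart, would point to different timing.

The chapter will say: "EdU will be given on days 12–15 to coincide with peak cardiomyocyte DNA synthesis in this model. Although the basis of this timing is unknown, first-week pulses capture only a small fraction of peak labeling." I'm leaving the inflammation sentence out.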